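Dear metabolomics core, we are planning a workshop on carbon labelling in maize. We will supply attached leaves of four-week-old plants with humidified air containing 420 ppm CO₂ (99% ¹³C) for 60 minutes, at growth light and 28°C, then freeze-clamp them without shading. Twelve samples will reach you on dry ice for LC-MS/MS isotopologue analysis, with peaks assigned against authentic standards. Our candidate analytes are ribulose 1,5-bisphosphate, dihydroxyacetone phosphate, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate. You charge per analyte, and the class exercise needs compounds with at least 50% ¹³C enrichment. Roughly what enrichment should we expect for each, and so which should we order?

All four compounds belong to the Calvin cycle, whose active pools turn over in seconds to minutes. In maize the label first passes through the C4 acids, and some unlabelled carbon keeps arriving from slower pools, but an hour should take the active cycle to around 80–90%. What we need to consider is how an extracted compound could still read low.

Closed stomata or a shaded quench could spoil things, but attached leaves, humidified air, growth light and unshaded clamping cover those. The large, slowly labelled malate pool may hold enrichment below that of the supplied gas, though hardly below half.

The stronger possibility is that extraction mixes the active pool with molecules that are not cycling, since maize confines the complete cycle to its bundle sheath. Ribulose bisphosphate is made and consumed essentially there, so it should track the cycle. Dihydroxyacetone phosphate occurs in both cell types but shuttles rapidly between them. Sedoheptulose 7-phosphate usually has a substantial active pool, which should outweigh a modest inactive one.

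Sedoheptulose bisphosphate has less protection. Its active pool can be small, and aldolase can also form it outside bundle sheath chloroplasts, where there is little of its phosphatase to turn it over. Old material could then dominate the extract. Good labelling of its product, the 7-phosphate, would not exclude this, because only the active fraction passes carbon on. Authentic standards would not exclude it either, since the inactive compound is chemically identical. With a charge per analyte, this is the weakest purchase.

We should order ribulose 1,5-bisphosphate, dihydroxyacetone phosphate and sedoheptulose 7-phosphate, expecting roughly 80–90% enrichment for each, with good confidence that all exceed 50%. Leave out sedoheptulose 1,7-bisphosphate. An inactive pool risks holding it below your threshold even after an hour. Our best guess for it is 20–40%, although that figure is much less certain than the others.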